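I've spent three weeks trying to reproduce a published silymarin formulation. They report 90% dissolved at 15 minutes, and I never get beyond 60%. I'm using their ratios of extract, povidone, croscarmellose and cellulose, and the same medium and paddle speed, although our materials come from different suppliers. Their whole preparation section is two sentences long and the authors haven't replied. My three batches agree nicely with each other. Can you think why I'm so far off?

My best bet is that their process left the silymarin better dispersed in the povidone, through a step they didn't describe. Your consistent batches point to a systematic difference, and I'd consider these in order:

1. The preparation may differ. Dry mixing or wetting with binder usually achieves much less than dissolving extract and povidone together. Dissolve both fully in ethanol, load onto the croscarmellose in portions, dry promptly under vacuum at about 40 °C and sieve to around 250 µm. Add the cellulose afterwards. Drying with microcrystalline cellulose slows release in some formulations and speeds it in others, so check by making the same composition with it added before drying, using the same sieve fraction.
2. The extracts may differ. Silymarin varies between suppliers in composition, crystallinity and particle size, so compare certificates and try a second source.
3. You may be measuring different things. Total silymarin by UV near 288 nm can give a higher percentage than silybin by HPLC, and coarse filters pass particles that inflate results. Match their method, check filter recovery, and calculate against assayed content. If your extract is 65% silymarin and you treat it as pure, that alone could explain the gap.
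4. The excipient grades may differ. Povidone K90 can gel and slow release, so use K30. If you're making tablets, try less compression too.

The quickest way to separate these is one run comparing your finished product, the same material gently powdered, and a simple physical mixture. Sample out to two hours, finishing with 15 minutes at high paddle speed.

If the powder reaches 90% quickly, disintegration or granule size is the problem. If your product matches the physical mixture, your process is adding little. If it's slower, test when you add the cellulose first. If everything levels off near 60%, repeat with a quarter of the dose. A higher percentage then indicates a solubility limit, while an unchanged one points to content, recovery or calculation.

Should co-dissolving, changing the order of addition and a second extract all fail, increase the povidone or add about 1% sodium lauryl sulfate to the formulation, and report it as a modification. Their 90% may not be reproducible from what they published, and I wouldn't spend another three weeks on it.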